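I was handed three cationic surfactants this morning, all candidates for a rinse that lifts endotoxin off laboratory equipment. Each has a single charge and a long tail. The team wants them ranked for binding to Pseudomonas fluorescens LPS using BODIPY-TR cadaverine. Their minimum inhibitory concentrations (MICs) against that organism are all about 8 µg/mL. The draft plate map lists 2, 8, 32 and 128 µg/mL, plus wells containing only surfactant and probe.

A quick ranking at 32 or 128 µg/mL could put our best binder last. With this kind of surfactant, fluorescence can drop from around twice the MIC, even below the critical micelle concentration. The likely reason is that freed probe crowds into surfactant–LPS micelles and quenches itself. My control wells lack LPS, so they could look perfect throughout.

I'll change the map to 1, 2, 4 and 8 µg/mL, since displacement may already be substantial at 2. That window has only slim support, from E. coli LPS, so I'll first take one surfactant up to 32 µg/mL with our LPS under the final assay conditions. An early peak means moving down, while a small, rising response means doubling upward.

I'll score wells as 100 × (F − F0)/(Fref − F0), with F the sample, F0 the LPS–probe baseline and Fref that mixture with excess colistin. Drops beyond replicate error get reported but not fitted, and I won't call a peak saturation. The ranking will come from equal molar concentrations where all three curves still climb.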